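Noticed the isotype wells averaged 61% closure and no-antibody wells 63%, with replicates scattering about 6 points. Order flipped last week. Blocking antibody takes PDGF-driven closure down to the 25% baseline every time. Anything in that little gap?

No, there's nothing there to chase. A 2 point gap is well inside replicate scatter of about 6, and the order flipped last week, which is what you'd expect from two conditions that behave the same. Your isotype control is doing its job.

The result that matters is the drop from about 61% to the 25% baseline with blocking antibody. That's roughly 36 points, it happens every time, and the isotype doesn't reproduce it. Together, those support specific blockade of the PDGF response, with no sign that simply adding IgG affects closure.

For the figure, use the isotype as the main comparator, since it accounts for adding antibody at all, assuming it's matched for concentration. Show the no-antibody and unstimulated baseline groups alongside. Average the replicate wells within each experiment and plot those means as individual points, so that n is the number of independent runs. A paired comparison of blocker against isotype suits this design because it allows for weeks when everything closes faster or slower.

In the text, you can say that closure was similar with isotype and without antibody, and give both means with their spread. I wouldn't add replicates to resolve the gap, since even a real 2 point effect would leave your conclusion unchanged.

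Keep both controls in future runs, particularly when you open a new antibody lot. I'd only look again if the isotype began to sit consistently below the no-antibody wells by more than your usual scatter, and then I'd check its concentration and whether it contains azide. For now, you can go ahead and write it up.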